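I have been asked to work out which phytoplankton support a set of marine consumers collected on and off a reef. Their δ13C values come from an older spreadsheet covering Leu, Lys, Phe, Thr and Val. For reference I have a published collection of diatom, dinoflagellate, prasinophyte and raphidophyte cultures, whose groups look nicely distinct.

Those distinct groups were obtained with isoleucine, which my spreadsheet lacks. Losing lysine would be tolerable, but without isoleucine I should expect diatoms and prasinophytes to overlap, possibly erasing my reef versus offshore contrast. That expectation rests on one library, so I will test it. I will run discriminant analysis on the cultures with six amino acids and with my five, subtracting each sample's panel mean afresh, then count cross-validated confusions between those two groups. If they merge, I must get isoleucine measured or treat them as one source.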